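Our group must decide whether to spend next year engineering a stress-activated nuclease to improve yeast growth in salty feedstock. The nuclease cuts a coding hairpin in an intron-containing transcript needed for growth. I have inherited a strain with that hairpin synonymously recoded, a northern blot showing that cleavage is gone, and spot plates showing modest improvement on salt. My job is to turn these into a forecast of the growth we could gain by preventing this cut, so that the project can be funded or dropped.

I should base the forecast on an uncleavable allele shown to make no new splice junctions. Recoding can create a 3′ splice site that feeds spliceosome-mediated decay. Our modest rescue could therefore undersell the project despite the clean blot.

1. I will inspect the edit and its flanks for a new pyrimidine-adenine-guanine motif, particularly after a pyrimidine-rich tract and downstream of a donor and plausible branch point. Cryptic donors in coding sequence count. Any redesign will avoid that motif.

2. I will delete a few codons in frame at the hairpin tip and check that the shortened protein functions. This comparison matters most, and if the alleles disagree, the forecast waits.

3. I will run RT-PCR from upstream of the donor to beyond both the edit and the native acceptors, and sequence unexpected products. A nuclear exosome mutant will help expose unstable ones. Northern blots will separately confirm that neither allele is cleaved.

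4. I will disable the donor alone and in the recoded strain, then compare growth side by side. Added splicing is implicated if recoding rescues less than deletion, the double mutant matches the deletion, and donor loss alone does little. Because donor loss removes native splicing and may alter nuclear retention, I also want a deletion-plus-donor strain.

5. I will take the estimate from the allele without new junctions. If recoding adds none and agrees with the deletion, either will serve.

6. I will repeat across salt concentrations and times, following full-length RNA and both pathways' intermediates. Cleavage may dominate at moderate stress, while severe stress may require blocking both routes. Splicing-mediated decay can pause after salt shock and resume within an hour, so one early sample is insufficient.

The evidence for this bias comes from one yeast gene and supplies no correction factor. Our funding decision needs a magnitude, so I will measure growth rates.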